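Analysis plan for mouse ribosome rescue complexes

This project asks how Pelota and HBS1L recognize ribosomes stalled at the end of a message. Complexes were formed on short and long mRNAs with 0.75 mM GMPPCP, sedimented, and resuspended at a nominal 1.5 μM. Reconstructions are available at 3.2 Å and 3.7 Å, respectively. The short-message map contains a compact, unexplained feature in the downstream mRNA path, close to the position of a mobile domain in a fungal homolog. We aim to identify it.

Our first hypothesis will be GMPPCP retained from assembly. The short message exposes an RNA-binding surface that could hold a nucleotide, and the nominal dilution does not exclude one: each 1% of final volume carried over adds 7.5 μM. Starting from the fungal domain would risk assigning a function to a preparation artifact.

We will compare the feature's volume with that of a well-resolved nucleotide. If it is domain-sized or joins a chain, protein or RNA will take priority, and we will check that the fungal domain itself is conserved. If it is isolated and nucleotide-sized, we will fit GMPPCP regardless of GTPase-site occupancy, looking for base stacking and phosphate contacts with basic residues or magnesium. This fit and competing additives and ions will be refined in one half-map and scored in the other.

Both reconstructions will be filtered to 3.7 Å. A retained nucleotide should be absent where mRNA fills the site. Because this explanation has only tentative precedent, a preparation omitting or substituting the analog will provide the direct test.

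A supported fit will be described as consistent with GMPPCP and probably due to assembly at 0.75 mM, without mechanistic claims. Ambiguous density will stay unmodeled.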